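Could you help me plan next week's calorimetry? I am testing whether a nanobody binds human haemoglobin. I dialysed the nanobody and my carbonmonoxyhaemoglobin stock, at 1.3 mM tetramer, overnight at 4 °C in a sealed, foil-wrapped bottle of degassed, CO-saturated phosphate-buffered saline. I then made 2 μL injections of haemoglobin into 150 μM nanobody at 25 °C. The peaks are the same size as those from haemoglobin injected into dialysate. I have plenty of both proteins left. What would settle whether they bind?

Most people would first repeat the run at another temperature, and that is the right move here.

Sample history would take priority if you had left millimolar oxyhaemoglobin overnight without a reductant. That can abolish binding, probably because autoxidation releases superoxide and peroxide that damage the contact surface. Your haem carried CO and was kept in degassed, CO-saturated buffer, so that source of oxidants was absent. You have no reason to remake the proteins or add β-mercaptoethanol.

1. Keep the same preparation conditions and titrate at 15 °C and 35 °C. Binding enthalpy usually changes with temperature, so an interaction that gives almost no heat at 25 °C may appear on either side.
2. Run a complete haemoglobin-into-dialysate blank at each temperature and subtract it, since dilution heat changes too.
3. If both corrected traces are flat, try a pull-down or NMR, which can reveal binding that gives too little heat to measure.

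If that check is also negative, report no detectable binding to carbonmonoxyhaemoglobin under these conditions.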